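Dear colleague,

Seeing no RNA spots in a zebrafish embryo, you might decide that the Cas13 imaging protein doesn't work there. The fault can instead lie with a dye on its guide RNA. At the protein-binding end, the dye can abolish labelling, probably by spoiling folding or recognition, while at the other end it helps.

Similarly, a Toxoplasma kinase can seem unnecessary for gliding because destroying it changes nothing. Its fluorescent degradation tag, probably by being bulky, has already impaired the control parasites. Both mistakes come from assuming that an added group leaves its bearer's behaviour alone. That brings me to your project.

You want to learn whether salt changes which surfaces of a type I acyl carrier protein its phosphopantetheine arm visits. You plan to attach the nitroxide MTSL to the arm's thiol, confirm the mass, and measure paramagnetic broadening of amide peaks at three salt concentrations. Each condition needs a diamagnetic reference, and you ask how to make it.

Your reference will also bear an added group, right where contacts are made, so any change in its chemistry could change those contacts. The arm's tip is sensitive, like the guide's binding end, and your reference could be abnormal from the outset, like the control parasites. If its peaks split and you followed one component, intensity ratios would overstate distances, and you might credit salt with the label's doing.

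You can't relocate your label, so alter it as little as possible. The convenient acetylated analogue ATSL can trap the arm in two long-lived states, probably against the surface, doubling your most valuable peaks despite a clean mass. We know this for only one protein, but reduced MTSL differs from your probe by just a hydrogen atom, so start there. At each salt concentration, finish the paramagnetic work, then give that same sample fivefold excess ascorbic acid for two hours at 25 °C. Avoid DTT and TCEP, which detach the label. Recheck the pH, make sure the returning peaks are single and have levelled off, and repeat your measurements.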